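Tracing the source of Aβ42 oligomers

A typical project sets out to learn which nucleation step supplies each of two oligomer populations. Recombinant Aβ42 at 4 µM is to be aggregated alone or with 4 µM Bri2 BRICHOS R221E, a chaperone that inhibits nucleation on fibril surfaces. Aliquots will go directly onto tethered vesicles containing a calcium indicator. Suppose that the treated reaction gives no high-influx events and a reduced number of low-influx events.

The chaperone stays with the oligomers from their formation until their measurement, and the measurement depends on their activity. This matters because BRICHOS R221E suppresses high-influx Aβ42 oligomers in this assay even when they formed before it was added. Direct binding is the probable explanation. Whatever the mechanism, losing the signal does not establish that secondary nucleation produced it.

The essential control is therefore a late addition. Withdraw untreated material halfway through aggregation, when both populations are present, and divide it between two tubes. Add one molar equivalent of chaperone to the first and matching buffer to the second. Keep the incubation short to limit further aggregation. Measure both beside a chaperone-only sample, tallying high and low influx separately.

An inhibitor that leaves these counts intact is more likely to act on formation, and seeding serves to confirm the route. One that lowers them, as BRICHOS does, makes three further procedures necessary.

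1. Follow both populations and fibril growth at 2, 3 and 5 µM Aβ42, and fit the curves jointly. Allow primary formation from monomer, because models dominated by secondary nucleation miss the early signal.
2. Run reactions with and without sonicated seeds at 2.5% of the monomer concentration, or 100 nM for a 4 µM reaction. Seeded Aβ42 yields mainly low-influx oligomers and few high-influx ones.
3. Substitute an unrelated secondary-nucleation inhibitor, such as the small molecule M1 at 0, 5 and 20 µM with 3 µM Aβ42. M1 reduces the low-influx population and leaves the high-influx one dominant.

Thus the population that partly survives BRICHOS is the one that behaves as a secondary product. The high-influx population is probably primary, although its continued rise until the midpoint leaves room for a contribution from fibrils. Base each assignment on agreement among the three procedures, and record the BRICHOS result as a loss of permeabilising activity.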